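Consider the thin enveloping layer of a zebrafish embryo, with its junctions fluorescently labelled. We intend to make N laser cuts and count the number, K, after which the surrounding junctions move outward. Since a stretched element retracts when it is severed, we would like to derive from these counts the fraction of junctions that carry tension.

Taking K/N would credit junctions with movement from cuts that also damaged nuclei. In the fly amnioserosa, movement is usually inward, and outward cases accompany nuclear hits, on correlational evidence alone. In zebrafish, this is a possibility to check.

A laser can damage material below its focus, so the cuts comprise H nuclear hits and N − H misses. If h hits move outward, then K − h outward responses come from misses. Only misses read the junction cleanly. Therefore, label nuclei too, count H and h from z-stacks, and report (K − h)/(N − H).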